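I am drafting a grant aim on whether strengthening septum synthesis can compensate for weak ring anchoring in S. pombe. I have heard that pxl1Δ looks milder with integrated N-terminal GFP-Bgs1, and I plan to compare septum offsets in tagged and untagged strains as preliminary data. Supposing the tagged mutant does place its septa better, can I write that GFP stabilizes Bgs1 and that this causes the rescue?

No, that comparison cannot identify the cause. You can say plainly that the GFP-Bgs1 background partially suppresses ring sliding and septation defects in pxl1Δ, although some rings still slide. Stabilization is one possibility, but higher enzyme activity, changed expression from the integrated copy or another difference in strain background could give the same offsets.

Your aim still has a reasonable basis. Sliding ends when the septum appears, and the primary septum made by Bgs1 most likely helps secure the ring.

For the preliminary figure, stain wild type and pxl1Δ, each with and without the tag, using several independent isolates and 50 μg/ml Calcofluor White. Calculate 100 × (L/2 − d)/L from cell length L and septum-to-nearest-tip distance d. The fraction above 10% in the untagged mutant, which should be around a third, is the defect your aim sets out to correct. Using the tagged value would probably sell Pxl1's role short.

Write "pxl1Δ defects are partially suppressed in the GFP-Bgs1 background," and present stabilization as a hypothesis that the grant will test.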